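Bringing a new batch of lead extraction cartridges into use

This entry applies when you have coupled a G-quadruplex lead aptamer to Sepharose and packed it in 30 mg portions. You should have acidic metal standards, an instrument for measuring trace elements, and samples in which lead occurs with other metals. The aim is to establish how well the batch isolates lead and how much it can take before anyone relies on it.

1. Prepare 5 mM MgCl₂ at pH 6.0, using 1.02 g/L of the hexahydrate. This choice matters most. Dilute buffer or NaCl seems to spare lead from competition, but lets DNA retain divalent metals irrespective of sequence. Magnesium probably masks the sites responsible, though the mechanism is unconfirmed. Any extra ingredient requires retesting.

2. Set up a parallel cartridge bearing poly-T, because lead recovery alone overstates recognition. Do not substitute a scrambled aptamer, which would still contain neighbouring guanines.

3. Chill the conditioning, sample and wash solutions to 4 °C. Whether warmth causes losses is unknown, so compare fractions at both temperatures before omitting this.

4. Pass 5 mL of medium through each bed to remove storage liquid and EDTA.

5. Apply 1 mL of medium containing 30 ng each of lead, cadmium, cobalt, nickel and zinc. Check its pH first, as the standards can acidify this unbuffered solution.

6. Wash with 5 mL of medium. Using only 1 mL narrows the difference between aptamer and control.

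7. Elute with three 250 µL portions of 1 mM EDTA, pH 6.0, at room temperature, pausing seven minutes for each. Release is slow, and an uninterrupted millilitre will recover only about 60%.

8. Assay all metals in the flow-through, wash and eluate, using recovery (%) = 100 × concentration × fraction volume / mass loaded. Steady lead recovery does not show that the others have gone.

9. Look for approximately 80% of the lead from the aptamer, about 10% from the control, and below 15% of each other metal. A much higher control means that background binding persists, so wash longer or review the medium.

10. Raise the load until recovery falls, so that samples can be kept within capacity. Usually 250–600 ng is workable.

Copper binds both sorbents and ends up with the lead. Support for these conditions is limited to lead aptamers on Sepharose, so screen media against competing ions and control DNA for any other target or support.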